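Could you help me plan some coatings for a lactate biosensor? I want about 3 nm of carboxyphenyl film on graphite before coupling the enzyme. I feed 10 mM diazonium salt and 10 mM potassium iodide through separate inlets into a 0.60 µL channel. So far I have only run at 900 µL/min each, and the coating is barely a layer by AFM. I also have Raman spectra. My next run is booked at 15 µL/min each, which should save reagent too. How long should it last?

Settle the flow before the duration, because your new setting may leave you with a monolayer again. Iodide generates aryl radicals but also yields iodine, which traps them at about 10¹⁰ M⁻¹ s⁻¹. When that loss dominates, radical concentration is roughly the production rate divided by k[I₂], where k is that trapping constant. Lingering liquid collects iodine, so better mixing can come with fewer radicals.

1. Divide channel volume by combined flow to get residence time. Your old setting gives 0.02 seconds and your proposed one gives 1.2 seconds. They probably lie on opposite sides of the thickness peak. Start near 0.2 seconds, or 90 µL/min per inlet.

2. Coat samples at 30, 90 and 270 µL/min per inlet for ten minutes each. This comparison matters most. If an end value wins, extend the range that way. If you run out of substrates, stay with the best flow you measured.

3. Measure each at the same channel position, using AFM settings that resolve 1 nm steps. Scratch down to graphite if there are few holes. Raman D/G reflects bonds to the substrate and cannot rank multilayers.

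4. Take heights from inlet to outlet as well. A rise and then a decline fits scavenging and argues against going slower. Keep your lateral position fixed, since the iodide side will be thinner.

5. At the winning flow, lengthen the run. The first layer arrives within a minute, but allow around two hours for 3 nm and confirm the height.

6. If unbroken coverage proves more important than height, try about one second of residence for an hour instead.

The evidence for this peak comes from one geometry with little slow-flow data, and iodine's role is inferred from kinetics and modelling. Trust your own flow comparison over my starting value.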